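Break up a vesicle, you might think, and a test that counts vesicles will lose sight of it. Yet the detergent Tween-20 can push the count upward. The test recognises a pair of surface proteins, and several fragments probably inherit that pair. A detectable feature can outlast the object that carried it.

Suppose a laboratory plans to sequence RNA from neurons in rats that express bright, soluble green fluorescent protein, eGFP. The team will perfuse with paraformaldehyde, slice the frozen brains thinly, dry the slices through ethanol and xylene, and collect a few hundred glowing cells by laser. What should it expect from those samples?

The design presumes that a treatment which wrecks cells also erases their label, though the two can fare quite differently. The solvents may spare enough glow, much as detergent spares the vesicle markers. Meanwhile, the protective fixative will probably leave the team with less RNA, in worse condition.

In mouse microglia, bright eGFP needs no fixation. Plain freezing usually leaves it dim, but sucrose keeps cells identifiable, with RNA integrity scores above 8 out of 10 achievable. Rat neurons need their own test. Perfuse one animal with buffered saline and then 20% sucrose, soak the brain overnight in cold 30% sucrose, and freeze in isopentane at −40 °C. If fully dried sections show clear cells and good RNA, drop the fixative.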